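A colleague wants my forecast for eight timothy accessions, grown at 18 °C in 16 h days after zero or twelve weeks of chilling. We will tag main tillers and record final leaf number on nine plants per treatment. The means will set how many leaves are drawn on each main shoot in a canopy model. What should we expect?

Counting leaves after chilling resembles the cereal vernalization test, and an indirect test can miss a change in the thing it represents. Timothy's counts often stay flat while cold transforms heading, possibly because non-flowering shoots stall. Anyone inferring flowering from them could wrongly declare an accession unresponsive.

That mistake needs an inference from leaves to flowering, and we aren't making one. The model takes leaves per main shoot, exactly what we'll measure. Similar counts would correctly give similar numbers of drawn leaves.

I'll forecast little change in most accessions, perhaps a leaf or two fewer after chilling, then count as planned and supply the means with their spread.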